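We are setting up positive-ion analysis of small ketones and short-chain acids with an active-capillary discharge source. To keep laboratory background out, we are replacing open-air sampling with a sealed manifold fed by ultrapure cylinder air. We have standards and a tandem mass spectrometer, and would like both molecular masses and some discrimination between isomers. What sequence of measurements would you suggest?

Fit a water bubbler with a bypass, and use humid gas for masses and dry gas for isomers. Room air was supplying the water that kept ionisation soft. Without it, you might expect NO⁺ adducts, but m/z 29, probably N₂H⁺, can take over as proton donor. It releases about 320–350 kJ/mol with small ketones, compared with 120–150 for H₃O⁺, so hardly any MH⁺ survives even at zero collision energy. Acids retain more.

Begin with three quarters of the flow passing through pure water. After at least eight minutes, confirm clusters at 37 and 55, then record MH⁺ and its hydrate at steady humidity. Also collect product spectra of MH⁺ in argon near 20 V.

Then bypass the bubbler without retuning. Scan from m/z 10 until 29, 30 and 32 stabilise, and record separate dry references. These should resemble your product spectra, with total signal possibly down more than tenfold. Straight-chain C5–C7 methyl ketones favour 45, whereas branched ones can favour 59, 41 or 43. The supporting evidence is narrow, so verify each compound at your own voltages.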